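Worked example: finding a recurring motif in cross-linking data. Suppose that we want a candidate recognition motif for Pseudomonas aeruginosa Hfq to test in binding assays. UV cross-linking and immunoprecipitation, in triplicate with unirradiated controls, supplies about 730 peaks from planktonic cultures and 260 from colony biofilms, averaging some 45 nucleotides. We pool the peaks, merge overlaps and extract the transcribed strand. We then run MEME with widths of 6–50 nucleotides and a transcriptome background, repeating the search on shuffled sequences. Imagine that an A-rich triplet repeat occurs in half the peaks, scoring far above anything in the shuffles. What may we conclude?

Let's start with the counts. We have at most 990 peaks, about three quarters planktonic, so could the motif represent only that set? Half the merged pool is roughly 365–495 peaks, which the planktonic set could supply alone, and a rare biofilm motif could be missed. That would matter if we claimed equal use in both conditions or a complete catalogue. We only want one candidate, though, and pooling cannot manufacture it. The protein is also the same in both conditions, so its targets are likelier to change than its basic preference.

Next, could we be seeing composition alone? A-rich stretches stand out in a GC-rich organism, but our shuffles preserve base composition and score far lower. Translation start regions might contribute some A-rich sequence, yet a triplet repeat in half the peaks is a substantial pattern, and it fits Hfq's distal face, which binds one ARN-type triplet per subunit.

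So we may conclude that the repeat is a strong candidate recognition motif, probably for the distal face, without claiming that it explains every peak. We should test about four to six repeats against composition-matched scrambles and adenosine substitutions, ideally including a distal-face Hfq mutant.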